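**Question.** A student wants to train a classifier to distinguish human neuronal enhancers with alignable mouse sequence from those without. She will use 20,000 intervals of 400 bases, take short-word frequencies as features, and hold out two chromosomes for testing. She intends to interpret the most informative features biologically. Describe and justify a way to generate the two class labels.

**Model answer.** The labels rest on unequal evidence: one records a detection, and the other only a lack of detection. Where a detector filters out some true matches, its misses all enter the negative class. Testing on held-out data doesn't expose this, because those data were labelled in the same way.

The detector here is a whole-genome alignment, and each pipeline's anchoring and filtering cause it to miss regions that another finds. Labels from liftOver alone would put many alignable enhancers in the non-alignable class. The classifier might then learn what that pipeline overlooks, which the student would mistake for biology.

She should assign the negative label only where both pairwise chains and an independently constructed multispecies alignment fail. After matching assemblies, she should run liftOver with minMatch 0.1 and query every interval against mammalian EPO, requiring at least one base opposite a mouse base. Success in either gives a positive label. To guard against false positives, she should check gene order around some rescued intervals, and retrain with a stricter aligned-base requirement to see whether the same features emerge.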